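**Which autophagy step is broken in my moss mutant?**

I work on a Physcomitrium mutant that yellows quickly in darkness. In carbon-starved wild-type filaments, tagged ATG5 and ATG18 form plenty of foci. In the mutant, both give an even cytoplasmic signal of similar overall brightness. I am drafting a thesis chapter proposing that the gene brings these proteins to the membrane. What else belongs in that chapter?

It needs a direct measurement of whether those proteins are on membranes. A focus appears only where enough molecules gather to stand out. If your mutant recruits them to numerous tiny structures that never grow, you could get the same pictures with normal or even increased binding, and your proposed defect would be too early.

Grow both genotypes with and without starvation, matching the age and timing of your microscopy. Grind the filaments in cold, detergent-free sucrose buffer. Spin twice for 15 minutes at 1,600 × g, keep an aliquot of cleared extract, and centrifuge the remainder for 20 minutes at 137,000 × g.

Immunoblot extract, supernatant and pellet for ATG18 and the ATG12–ATG5 conjugate. Confirm the separation with a PIP aquaporin for membranes and UGPase for soluble protein, after checking that the antibodies work in moss. For each replicate of the starved samples, calculate:

Relative association = (target/PIP in mutant pellet) ÷ (target/PIP in wild-type pellet).

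Next, assess ATG8 lipidation on a 13% gel containing 6 M urea. ATG8–PE is the band missing from an atg5 null. Include an early harvest, around 30 minutes, because turnover can lower it later. Following it over time with and without concanamycin A helps tell slow formation from fast removal.

Your proposal gains support if association falls well below one while total protein is unchanged, although poor retention would do that too. If association stays near or above one and ATG8–PE declines, the gene probably acts after binding, at or before lipidation. If both are preserved, consider faulty assembly. Even then, do not claim normal initiation, since Arabidopsis can lipidate ATG8 without ATG13 or ATG9.

Finally, pelleting does not prove that a protein sits on phagophores. Use flotation or a detergent control to check for aggregates, and treat stalled structures as a hypothesis that immunoelectron microscopy could test.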